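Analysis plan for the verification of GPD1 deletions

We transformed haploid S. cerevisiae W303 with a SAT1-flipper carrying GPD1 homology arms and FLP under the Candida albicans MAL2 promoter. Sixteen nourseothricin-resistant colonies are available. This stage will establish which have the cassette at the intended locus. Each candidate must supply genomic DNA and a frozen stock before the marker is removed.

All cells will be grown on solid medium, because this cassette supports poor growth in nourseothricin broth and correct clones could be wrongly rejected. Drug-free broth could let marker-free cells accumulate.

Candidates will be streaked on YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that stops the parent. Single colonies will then be patched on the same medium for one to two days at 30 °C. Scrapings will go into water for extraction and 15% glycerol for freezing. Correct integration will be judged by PCR across both junctions.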